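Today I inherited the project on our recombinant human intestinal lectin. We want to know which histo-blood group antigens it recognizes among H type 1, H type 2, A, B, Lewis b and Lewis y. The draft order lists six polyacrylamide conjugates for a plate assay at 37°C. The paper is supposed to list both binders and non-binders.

Each absorbance will come from a chain of events: the conjugate adsorbs, its spacer holds the sugar at some density and orientation, and the lectin hangs on through washing. A blank could therefore reflect the presentation, even with a perfect antibody stain. Six glycans on one backbone could make our lectin look pickier than it is.

So the main change is to add all six on human serum albumin, plus both unconjugated carriers. I'll log structures, spacers and loadings, favoring products with the precursor chain. I'll coat the pairs at about 10 µg/ml, check coating, and titrate at 37°C and 4°C, subtracting background and comparing within each carrier. Typed secretor and nonsecretor saliva will provide corroboration, and soluble conjugate near 400 µg/ml should block real hits while a non-binder should not.

If only one form binds, I'll show both and write "presentation-dependent". A non-binder must fail all four conditions with sound controls and no conflict with saliva. There is little evidence on how often carriers disagree, so I need to look.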